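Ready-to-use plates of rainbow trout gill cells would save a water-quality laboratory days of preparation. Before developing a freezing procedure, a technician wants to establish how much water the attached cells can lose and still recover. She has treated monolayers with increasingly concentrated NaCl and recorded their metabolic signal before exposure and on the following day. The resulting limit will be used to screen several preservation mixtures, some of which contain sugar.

A limit obtained with salt cannot be assumed to hold in sugar. In attached endothelial cells, sucrose can cause more injury than NaCl at the same nominal osmolality, and a single series cannot expose such a difference. Findings vary among laboratories and may not extend to fish cells, so the technician should test the two solutes together.

Begin with one isotonic HEPES-buffered saline containing calcium and magnesium. Prepare eight levels of each solute, evenly spaced from 500 to 4000 mOsm/kg. Sucrose at molality m adds roughly m(1 + 0.095m) Osm/kg, whereas NaCl adds from 1.85m in weaker solutions to 2.0m in stronger ones. Base all additions on the mass of water and confirm them by osmometry. Otherwise, an overly strong sugar solution could be mistaken for a special effect of sugar.

Next, record a baseline resazurin signal for every well. Apply both series on the same plate for 15 minutes, at a temperature suited to trout cells. Return the wells to isotonic buffer, culture for 24 hours, and repeat the assay. Divide each final signal by its baseline, then by the corresponding ratio for isotonic wells washed in the same way.

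Fit these yields separately for each solute using Y = A + (1 − A)/(1 + (ΔM/B)^C). Here ΔM is the excess over isotonic osmolality, A is the lower plateau, B locates the midpoint, and C controls steepness.

The decision rests on comparing the fits. Overlapping curves support water loss as the source of injury. Separated curves suggest something additional and should prompt fresh osmometry and inspection for lifted cells. Whichever solute proves harsher, set the limit below the start of its decline.

Finally, divide isotonic osmolality by that limit to find the fraction of osmotically active volume that must remain. Validate it with the chosen mixture's full loading and removal sequence, and assess swelling and chemical toxicity separately.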